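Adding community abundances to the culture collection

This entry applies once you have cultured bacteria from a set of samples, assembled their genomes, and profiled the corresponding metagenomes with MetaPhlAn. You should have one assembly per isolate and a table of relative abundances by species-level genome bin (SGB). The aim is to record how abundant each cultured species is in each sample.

1. Run FastANI against the SGB centroids or representatives from your profiles' database release. Accept best hits above 94% identity and 30% aligned fraction provisionally, because MetaPhlAn detects markers and can report an entire bin's isolates under another SGB, even within that release.

2. Select all failures and random members of every bin, since strong matches can also disagree. Three to five per bin is an untested starting point. With a few hundred genomes, take everything.

3. Simulate reads from each genome separately with ART, at tenfold coverage and your metagenomes' read length. Profile them with the original version, database and settings. This reveals which row each isolate actually feeds. Several substantial hits suggest contamination or ambiguous markers.

4. Keep agreeing labels, and relabel bins whose tested members all receive the same alternative. Otherwise, they inherit false absences or another bin's abundances. For mixed bins, profile and decide on every member.

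5. Give failures their profiler label to avoid losing usable isolates. Exclude genomes neither method assigns.

6. Record both labels and your choice, then join on the printed identifier, including suffixes. Mark isolates undetectable from their own reads as having unknown abundance, since their zeros are uninformative.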